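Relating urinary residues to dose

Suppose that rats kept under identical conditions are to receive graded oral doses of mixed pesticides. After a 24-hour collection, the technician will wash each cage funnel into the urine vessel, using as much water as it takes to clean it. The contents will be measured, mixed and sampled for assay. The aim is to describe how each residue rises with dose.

A curve drawn straight from the assay readings would make generously rinsed cages look like less exposed rats. With undiluted daily urine from uniformly housed rats, concentration is the sensible starting marker of pesticide dose, since multiplying by volume adds little. These vessels, however, hold varying quantities of wash water that have nothing to do with the animal. The conventional correction removes that dilution: amount (ng) = concentration in the mixture (ng/mL) × combined volume of urine and rinse (mL). Calculate this for every vessel and fit amount against dose.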